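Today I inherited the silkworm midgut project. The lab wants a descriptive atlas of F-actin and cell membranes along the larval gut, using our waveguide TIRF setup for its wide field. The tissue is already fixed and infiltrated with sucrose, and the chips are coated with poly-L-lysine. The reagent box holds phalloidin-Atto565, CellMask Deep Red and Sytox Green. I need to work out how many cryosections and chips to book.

One chip per region with all three dyes would be economical, but phalloidin and CellMask together scatter bright deposits over a waveguide. In unfamiliar tissue I could easily enter those in the atlas as actin bodies. Having Atto565 instead of Atto647N is no protection, because the trouble follows the combination.

An atlas doesn't require fine colocalization, so I'll book two chips per region for consecutive sections, handled in separate dishes. After thorough warm PBS washes, the first gets 15 minutes in 1:100 phalloidin and the second gets 15 minutes in 1:2,000 CellMask. Sytox can safely go on both, and the nuclei will help me line them up.

I should allow extra microscope time too. The membrane dye will stick to the chip itself, and I'll need to bleach through the waveguide until the empty areas stop dimming.

The evidence is slim, and I can't assume it covers insects. I'll book one spare chip for a co-stained comparison at the same exposure. Without CellMask, I expect labeled microvilli and no dots beside the section.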